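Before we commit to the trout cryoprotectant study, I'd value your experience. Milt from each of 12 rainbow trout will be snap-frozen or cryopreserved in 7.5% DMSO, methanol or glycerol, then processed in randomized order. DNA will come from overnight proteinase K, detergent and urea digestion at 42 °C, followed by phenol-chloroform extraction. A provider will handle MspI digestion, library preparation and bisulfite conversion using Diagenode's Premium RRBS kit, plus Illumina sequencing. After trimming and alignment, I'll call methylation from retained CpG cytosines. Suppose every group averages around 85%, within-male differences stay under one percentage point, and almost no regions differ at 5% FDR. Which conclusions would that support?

A methylated cytosine begins in a tightly packed sperm nucleus with no DNA replication and little enzymatic activity, so freezing offers few routes for changing it. Oxidation to hydroxymethylcytosine would be invisible, because both forms survive bisulfite as cytosine. However, hiding even a one-point loss would require oxidation of more than one in a hundred methylcytosines, far beyond what freezing and thawing plausibly cause.

The DNA must next reach the library. Overnight proteinase K, detergent and urea should release it well, since trout protamines lack the disulfide cross-links found in mammals. Live and damaged sperm both contribute, making this an average over the whole sample. The major loss comes with MspI digestion and selection for short fragments, which retain only a few percent of the genome, enriched for CpG-rich sequence. MspI cuts regardless of methylation at its internal CpG, so the comparison remains fair, but its scope is limited.

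During bisulfite treatment, unmethylated cytosines could escape conversion and be counted as methylated. Only about 15% of the calls are available for that error, so 2% failure adds roughly 0.3 percentage points, and even 5% adds under one. Shared failure would shrink a true ten-point difference only to 9.8 or 9.5 points. It could neither create the high average nor conceal a substantial effect, and the kit's spike-ins allow a direct check. A value near 85% is also reasonable for fish sperm.

The results would support the conclusion that cryopreservation in 7.5% DMSO, methanol or glycerol leaves bulk methylation at the assayed CpGs essentially unchanged relative to snap-frozen milt, with no evident advantage for any agent on this measure. The study is sound for that purpose. It would not establish equivalence at unsampled regions, exclude small local changes, or demonstrate equal fertility or offspring health.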